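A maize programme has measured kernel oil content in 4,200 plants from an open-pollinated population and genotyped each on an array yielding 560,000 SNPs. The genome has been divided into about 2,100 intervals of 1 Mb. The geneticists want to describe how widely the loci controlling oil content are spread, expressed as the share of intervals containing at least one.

The usual approach estimates that share, P, from all markers in a Bayesian window mixture, but it can return nearly one. Under a common effect variance, marker-rich empty windows probably gain entry by fitting noise.

To derive a remedy, let each of W windows contain causal loci with probability P. Having w such windows has likelihood proportional to P^w × (1 − P)^(W − w), so a uniform prior gives the update Beta(1 + w, 1 + W − w). Everything therefore depends on counting w properly. Dense markers can inflate it. Window-specific variances make it arbitrary, because inclusion with negligible variance resembles exclusion, and P barely leaves its start.

Marker density, however, appears nowhere in the definition of P. We may therefore estimate it on about 50,000 evenly spaced SNPs with a common variance, then fix its posterior mean when fitting all 560,000 in the same windows.

The supporting evidence is limited to simulated cattle traits. For maize, start chains at 0.04 and 0.4 and test recovery of a known P simulated on your own genotypes. If that fails, thin further or present several assumed values.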